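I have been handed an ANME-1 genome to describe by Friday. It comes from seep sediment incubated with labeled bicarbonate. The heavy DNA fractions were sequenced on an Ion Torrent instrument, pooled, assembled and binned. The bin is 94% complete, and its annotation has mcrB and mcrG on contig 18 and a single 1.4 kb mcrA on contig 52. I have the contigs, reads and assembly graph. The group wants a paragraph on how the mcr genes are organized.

I could write "one mcrA, separated from mcrBG," but the length bothers me. A full copy is about 1.7 kb. Some ANME-1 keep that copy in the operon and carry a very similar one, about 300 bp shorter, elsewhere. Such a repeat could break an assembly whichever instrument made the short reads. If the break falls inside the operon copy, the gene caller may ignore the stub, and my table would look just like this.

First I will measure how far each mcr gene lies from its contig ends. If the short gene has flanking DNA on both sides, a contig boundary did not shorten it.

Next I will read its neighbors, looking for XerC/XerD-type tyrosine integrases on either side and possibly COG4090 genes.

Then comes the step that matters most. I will extract the raw DNA from mcrG to the end of contig 18 and search all six frames against full-length ANME-1 McrA. The protein file cannot show me something that was never called. For a tiny remnant I will use nucleotide alignment, which also tolerates this instrument's homopolymer errors.

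I will align any hit and the short gene to one full-length reference. Halves of one gene should complement each other, apart from assembler overlap. Shared positions with different neighbors mean two loci.

Finally, I will check junction-spanning reads and the graph, and confirm that both contigs have similar coverage and ANME-1 affiliation.

With integrases and a fragment, I will write "probable mcrBGA operon interrupted by assembly, plus a separate truncated mcrA." If the short gene runs off its contig and complements the fragment, one split gene stays plausible. If almost nothing follows mcrG, the count stays unresolved, even at 94% completeness. This arrangement is known only from metagenome-assembled genomes, so I will suggest PCR or long reads for confirmation and claim nothing about function.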